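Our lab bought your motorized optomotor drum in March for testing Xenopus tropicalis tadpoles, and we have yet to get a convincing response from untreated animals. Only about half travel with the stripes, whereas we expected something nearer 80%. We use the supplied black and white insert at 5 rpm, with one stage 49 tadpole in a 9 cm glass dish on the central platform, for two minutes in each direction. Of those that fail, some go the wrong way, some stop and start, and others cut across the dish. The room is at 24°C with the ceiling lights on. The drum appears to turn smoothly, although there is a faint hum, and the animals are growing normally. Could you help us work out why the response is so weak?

The likeliest cause is the stimulus, as tadpoles that cut across or stop and start may be losing the stripes. Try 2 to 3 rpm, then a printed insert with stripes twice as wide. Light the drum evenly with the ceiling lights off to reduce reflections.

Next, stand a 3 to 4 cm dish in the center to make a circular channel, with water about 1.5 cm deep. Allow five minutes to settle, and score the share of swimming time spent following, since pauses are normal.

To check the hum, compare motor on and off using a plain insert. If swimming changes, put foam under the dish, and contact us if that persists.

Compare settings on ten animals. If long pauses persist, compare fed animals with some fasted for up to 24 hours, since full laevis tadpoles often stay still, though tropicalis may differ. If nothing improves following, try another clutch.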